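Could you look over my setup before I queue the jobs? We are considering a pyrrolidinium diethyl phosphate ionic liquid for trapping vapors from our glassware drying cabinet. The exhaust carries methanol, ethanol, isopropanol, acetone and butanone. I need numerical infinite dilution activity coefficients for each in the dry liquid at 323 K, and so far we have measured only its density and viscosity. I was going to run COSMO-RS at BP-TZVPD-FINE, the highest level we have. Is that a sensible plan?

Yes, go ahead with FINE. The highest level becomes a poor choice in diethyl phosphate liquids when the solutes include hydrocarbons. It can put alkanes about tenfold too high, whereas the cheapest level, BP-SVP-AM1, comes closest while running low, and BP-TZVP runs lower still. That is why the choice depends on solute family. Your five compounds are all alcohols or ketones, for which FINE is already the best starting point.

1. Generate the five solutes and both ions at the level that matches the FINE parametrization.
2. Calculate the activity coefficients at 323 K.
3. If you enter the cation and anion as separate components, halve each value to reach the ion-pair basis used in experiments. First make sure the software has not already done so.
4. Allow for errors of up to roughly a third when judging whether the trap will work.

Experience with these levels differs between laboratories, so compare an alcohol and a ketone with measured values, in your liquid or another diethyl phosphate, before you build anything.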